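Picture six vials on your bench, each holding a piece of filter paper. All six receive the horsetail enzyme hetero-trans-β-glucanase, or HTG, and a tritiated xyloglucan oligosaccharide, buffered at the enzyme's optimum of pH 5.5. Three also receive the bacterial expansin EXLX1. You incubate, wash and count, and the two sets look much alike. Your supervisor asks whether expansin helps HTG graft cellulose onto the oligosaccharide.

You cannot answer yet, because expansin's help can vanish exactly where the enzyme works best. With this pair, expect little at 5.5, most near 4.5 and something intermediate at 6–6.8. So run pH 4.5, 5.5, 6.0 and 6.8, each with and without expansin, in triplicate, keeping incorporation linear. Subtract inactivated-enzyme blanks, then give me both the ratio and the difference of rates at each pH, since small baselines flatter ratios. The evidence for this pattern is slim, so scan again whenever you change proteins or preparations.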